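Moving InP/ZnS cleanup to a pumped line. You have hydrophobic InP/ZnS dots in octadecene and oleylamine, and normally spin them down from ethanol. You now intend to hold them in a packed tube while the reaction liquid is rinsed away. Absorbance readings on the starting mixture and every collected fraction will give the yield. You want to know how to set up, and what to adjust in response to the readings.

The oil in your crude matters when choosing the loading solvent. Methanol leaves octadecene as a separate phase, and CdSe/ZnS dots loaded this way stay on silanized nonporous glass beads. That is established for a single formulation, so InP/ZnS needs its own check. A good pellet is no evidence of sticking: ethanol agglomerates of CdSe/ZnS show no visible adhesion to flat slides, although their behavior in a bed is unknown.

Pack a small column with octadecyl-silanized beads and find VE, the volume that clears 99.5% of a dye pulse. Condition and load with methanol, wash with 2 VE of methanol and 0.5 VE of ethanol, and elute with hexane. Compare fractions by dilution-corrected first-exciton absorbance times volume.

If dots appear in the loading waste, check that crude coats loose beads under methanol, and first try injecting less. If they appear in the ethanol, first try shortening that wash. Neither adjustment is a guaranteed cure.

Adopt methanol loading if the small column holds your dots. If it will not, change the solvent or coating, or stay with the centrifuge.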